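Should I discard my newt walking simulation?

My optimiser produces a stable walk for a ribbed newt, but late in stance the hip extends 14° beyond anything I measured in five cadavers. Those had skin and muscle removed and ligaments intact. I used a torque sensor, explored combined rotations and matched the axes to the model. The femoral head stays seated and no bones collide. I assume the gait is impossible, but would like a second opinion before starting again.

Keep it as a candidate. Cadaver limits record how far particular joints were pushed. Ordinary salamander walking can exceed them by roughly 20°, even with your precautions, and specimens can differ by twice that. The evidence for those sizes is thin, so check your own material.

List each newt's maximum extension with its accompanying abduction and long-axis rotation. Find the distance from the disputed pose A to the nearest sampled pose B using their rotation matrices: arccos((trace(AᵀB) − 1)/2). Then leave out each cadaver in turn and measure how far it exceeds the rest. A sixth newt would beat five others one time in six by chance alone.

That check misses undersampling common to all five, so also inspect coverage and stopping torque near full extension.

If your excess resembles the variation among specimens, report that it does not exclude the gait, and show runs with measured and widened limits. To learn whether newts actually walk this way, compare the whole stride with living bone poses, ideally from biplanar X-ray video.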